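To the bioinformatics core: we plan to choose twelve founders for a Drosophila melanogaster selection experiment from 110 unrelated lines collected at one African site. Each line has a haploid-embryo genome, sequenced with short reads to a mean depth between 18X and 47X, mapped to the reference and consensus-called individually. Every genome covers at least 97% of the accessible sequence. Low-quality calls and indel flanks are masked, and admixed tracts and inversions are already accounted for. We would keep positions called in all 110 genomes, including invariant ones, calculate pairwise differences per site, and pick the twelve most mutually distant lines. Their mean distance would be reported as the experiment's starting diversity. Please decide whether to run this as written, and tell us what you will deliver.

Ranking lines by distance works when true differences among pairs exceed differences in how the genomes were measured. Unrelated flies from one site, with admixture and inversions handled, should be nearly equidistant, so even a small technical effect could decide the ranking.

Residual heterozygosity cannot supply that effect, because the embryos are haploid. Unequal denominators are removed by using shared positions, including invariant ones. That is harmless only if a position's survival is unrelated to whether it varies. Reads carrying nonreference alleles map less readily, and masked indel flanks tend to lie in variable sequence, so polymorphic sites should fail more often. Requiring all 110 calls lets one failure delete a site for everyone. For illustration, independent failure rates per genome of 0.1% at invariant sites and 1% at variable sites would retain about 90% and 33% of them. Coverage of 97% per genome is thus compatible with losing most of the variation. The actual loss is unknown, but the filter is likely to understate diversity and rank lines on unusually reference-like sequence.

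Removing it leaves a second problem. Poorly mapping variants are more easily missed at 18X than at 47X, so deep genomes could appear the most distant for purely technical reasons.

The analysis should therefore not run as written. The core will divide each pair's differences by all positions called in both lines. It will plot each line's mean distance against depth, set a minimum depth where the curve levels off, and select among genomes above it, correcting any residual trend large enough to reorder candidates.

The deliverables will be that plot, the distance matrix, the twelve founders, and their mean distance beside the mean for all eligible lines.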